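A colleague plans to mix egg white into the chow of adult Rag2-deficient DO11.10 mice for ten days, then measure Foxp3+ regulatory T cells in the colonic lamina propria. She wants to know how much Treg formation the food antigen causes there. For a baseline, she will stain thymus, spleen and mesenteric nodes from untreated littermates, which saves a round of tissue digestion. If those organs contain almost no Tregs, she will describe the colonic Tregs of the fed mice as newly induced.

The plan needs the colons of those untreated littermates. On ordinary chow, mice of this strain that have never been given ovalbumin have no thymic Tregs and very few in the spleen or lymph nodes. Even so, the Foxp3+ fraction of their gut CD4+ T cells can be greater than a wild-type animal's. Her baseline could look just as she hopes while the colon already holds Tregs. The mesenteric nodes drain the intestine, but they represent it poorly.

I recommend the following changes.

First, she should examine her own colony, since results are not the same from lab to lab. She should isolate colonic lamina propria and spleen cells from untreated mice on the usual chow, gate on live CD4+ cells with the transgenic receptor, and compare Foxp3+ percentages. A clear surplus in the colon identifies a background that her original design would overlook.

Second, and most important, she should run a concurrent group on the same chow without egg white. Colons from both groups should be digested, stained and gated alike. The effect of feeding is the mean colonic percentage in fed mice minus the mean in these controls. She should also record cell counts, because a high frequency need not mean many Tregs.

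Third, she should keep that group even if she changes the base diet. Purified casein diet begun before weaning lowers the background in small intestinal lamina propria and mesenteric nodes without removing it, but a benefit in the colon isn't established.

Finally, if she wants to show that naive cells convert, one workable approach is to sort naive Foxp3-negative cells, transfer them into congenically marked wild-type hosts, feed egg white, and look for Foxp3 in the donor cells.

For her present question, she should do the extra digestion and go ahead with a colon-to-colon comparison.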